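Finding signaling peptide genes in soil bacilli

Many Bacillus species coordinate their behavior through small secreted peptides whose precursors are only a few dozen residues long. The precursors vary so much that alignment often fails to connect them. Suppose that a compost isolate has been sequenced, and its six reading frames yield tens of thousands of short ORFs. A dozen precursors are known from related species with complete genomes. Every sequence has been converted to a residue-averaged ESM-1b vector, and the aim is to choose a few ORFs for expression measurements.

Begin by ranking the ORFs by Manhattan distance from each known precursor, d = Σ|qᵢ − xᵢ|, with the nearest first. Use the vectors exactly as averaging leaves them. Euclidean distance is a reasonable alternative, provided that the vectors are not scaled to unit length, which would make its ranking identical to cosine's.

Although cosine similarity is conventional, it can overlook a short, divergent family member in a large background, whichever query is used. Vector length may help to separate relatives from unrelated sequences that point in a similar direction, but this explanation remains unproven.

The recommendation comes from limited work on microcins, and findings elsewhere are mixed. For signaling peptides, a positive control should therefore settle the metric. Search the entire genome of a relative with each metric, exclude self-matches, and keep one that places the known precursor in the top five.

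Apply that unchanged pipeline to the isolate. Plot the 50 lowest distances for each query, and select ORFs that lead several lists with a clear gap behind them. Never infer absence from an empty cosine shortlist alone.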